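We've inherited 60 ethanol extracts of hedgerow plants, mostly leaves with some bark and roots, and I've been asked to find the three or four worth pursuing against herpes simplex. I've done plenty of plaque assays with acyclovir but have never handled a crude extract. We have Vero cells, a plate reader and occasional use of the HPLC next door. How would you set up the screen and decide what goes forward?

I would run a 96-well cytopathic effect screen with matched toxicity plates, then confirm hits by plaque assay.

- Dissolve dried extracts at 20 to 50 mg/mL in DMSO. Test six threefold dilutions from 100 µg/mL in duplicate, keeping DMSO at or below 0.5%.
- Infect Vero cells at an MOI of about 0.01, with extract present throughout. Include acyclovir, virus-only and uninfected controls with matched DMSO.
- Read with resazurin at about 72 hours, once the virus controls are destroyed. Check for precipitate and replace the medium first, since extracts can reduce the dye themselves.
- Retest the best ten, looking for a reproducible EC50 below about 25 µg/mL and a CC50 at least ten times higher.

The main trap is tannins, which abound in bark and leaves and block HSV entry fairly nonspecifically. Retest hits after passage through polyamide, and compare pretreating the virus with adding extract after adsorption.

Traces of pheophorbide a, a common chlorophyll breakdown product, can also inactivate enveloped viruses. This may not hold in every assay, so run a dilution curve of the pure compound in yours. If it is active, quantify it in your hits by HPLC at 650 nm and read the expected protection off that curve, at doses where it is well below 100%.

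Favour extracts that clearly beat that prediction, survive tannin removal, work after entry, are little studied and can be recollected from a reliably identified plant. Use the HPLC also to check that your finalists differ chemically. If every hit acts only on entry, take the most selective, as they may still suit topical use.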